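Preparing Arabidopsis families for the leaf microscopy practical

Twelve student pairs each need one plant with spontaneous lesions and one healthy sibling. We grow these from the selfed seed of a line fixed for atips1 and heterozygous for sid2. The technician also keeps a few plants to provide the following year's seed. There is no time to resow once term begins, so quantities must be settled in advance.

1. Before term, check whether genotyped heterozygotes from this line develop lesions in the teaching cabinet. They form half the family, so they largely determine the yield. Despite its recessive reputation, sid2 can suppress atips1 with one copy, though this is established for only one allele combination.

2. Unless those heterozygotes develop lesions, budget for three healthy plants per affected plant. The textbook recessive ratio would overstate the supply threefold.

3. Raise 80 seedlings, dividing by the germination rate to get the seed number. With p = 0.25, N = 80 satisfies Np − 2√(Np(1−p)) ≥ 12, giving about 97.5% confidence. The average requirement of 48 would often leave students short.

4. Include atips1 single mutants with the same sowing date, transfer date and lighting. They reveal weak induction, which also produces healthy leaves.

5. Compare the tally with 1:3 and 3:1, and genotype both classes. Affected plants should lack the sid2 allele.

6. Select next year's heterozygous parents by PCR. One third of healthy plants are double homozygotes, whose offspring would give the class no lesions.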